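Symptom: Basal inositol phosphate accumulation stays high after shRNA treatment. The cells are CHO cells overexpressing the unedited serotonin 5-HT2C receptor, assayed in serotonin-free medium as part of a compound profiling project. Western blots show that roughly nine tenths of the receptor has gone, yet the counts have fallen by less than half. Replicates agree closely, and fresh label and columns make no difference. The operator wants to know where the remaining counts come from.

Assay matched cells that lack the receptor entirely, or that carry a coupling-defective version, beside the knockdown. If the extra counts disappear in that control, the leftover receptor is their likely source.

A highly constitutive receptor can have a large functional reserve without agonist, probably because a little of it nearly saturates a downstream step. For US28, a tenfold loss of protein is expected to cost only about half the signal. A modest fall therefore does not show that the shRNA failed or that another receptor is responsible.

That estimate has a narrow basis, so establish the relationship for 5-HT2C yourself. Prepare a range of knockdown depths, and quantify each against a lysate dilution series at several exposures. Divide inositol phosphate counts by total incorporated label, then calculate (knockdown − background)/(untreated − background), taking background from receptor-negative cells. Plot this against the fraction of protein left. Run a lithium chloride time course to see whether substrate depletion is compressing the top readings.

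If the project requires zero activity, use a knockout, since even an invisible band can accompany strong signaling.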